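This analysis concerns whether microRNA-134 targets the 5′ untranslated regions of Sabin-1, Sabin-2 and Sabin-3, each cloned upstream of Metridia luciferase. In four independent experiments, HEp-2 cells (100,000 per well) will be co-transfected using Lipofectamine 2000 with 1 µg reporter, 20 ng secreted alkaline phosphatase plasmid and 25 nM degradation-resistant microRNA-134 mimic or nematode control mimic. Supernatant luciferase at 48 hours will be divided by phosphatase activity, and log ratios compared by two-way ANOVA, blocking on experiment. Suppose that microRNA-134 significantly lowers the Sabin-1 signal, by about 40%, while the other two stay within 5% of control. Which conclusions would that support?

The main alternative to consider is that 48 hours with a stable mimic represses host genes and lowers luciferase indirectly. Some host repression will happen, but a general effect on viability, transcription, translation or secretion should affect all three reporters, which share the same luciferase and backbone. Your secreted phosphatase would also absorb much of it. With Sabin-2 and Sabin-3 within 5% of control, such effects are far too small to explain a 40% drop.

A narrower possibility is that the mimic depletes a host factor needed by the Sabin-1 internal ribosome entry site. However, these closely related elements use largely the same factors, so a substantial loss in one with virtually none in the others is less likely than a difference in microRNA pairing.

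Provided the mimic-by-construct interaction confirms the difference, you can conclude that microRNA-134 selectively represses expression through the Sabin-1 5′ untranslated region in HEp-2 cells, with no appreciable effect on the other two at this dose. Direct targeting is the likeliest explanation, and mutating the predicted site in the reporter, then rescuing with a compensatory mimic, would establish it. The result does not by itself show an effect of endogenous microRNA-134 or on viral replication.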